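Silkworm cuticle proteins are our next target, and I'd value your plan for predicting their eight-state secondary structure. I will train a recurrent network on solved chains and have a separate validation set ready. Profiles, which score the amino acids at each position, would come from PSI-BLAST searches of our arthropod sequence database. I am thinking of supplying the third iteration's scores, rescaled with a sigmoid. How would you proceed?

Save every iteration's profile for a subset, so you can compare inputs. In the convolutional network SecNet with UniRef90, pairing iterations 1 and 2 beats iteration 3 by roughly two percentage points, and raw scores beat sigmoid ones by about half a point. Your setup could be losing accuracy too, though results differ among groups.

Test your recipe against the alternative of both early log-odds blocks, unscaled, as 40 columns. Use several seeds and bootstrap the paired validation differences over chains. Adopt the clear winner, or stop at two iterations if they finish level.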